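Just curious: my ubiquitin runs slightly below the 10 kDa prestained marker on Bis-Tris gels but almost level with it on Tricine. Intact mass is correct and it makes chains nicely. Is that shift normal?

Yes, that's normal. With the correct intact mass and good chain formation, there's nothing wrong with your ubiquitin.

Ubiquitin is about 8.6 kDa, so just below or almost level with a 10 kDa marker is where you'd expect it. Small proteins don't follow the usual relationship between size and mobility very closely, and Bis-Tris and Tricine gels differ in pH and trailing ion, which changes how they stack and separate in that range.

Much of the shift may actually be the marker. The dye on a prestained band affects its mobility differently in each buffer system, which is why manufacturers often list different apparent weights for the same ladder on different gels. Check the chart for yours, as the nominal 10 kDa band may be assigned another value.

If you ever need a better reference for a figure, use an unstained low-range ladder or run a lane of your own free ubiquitin beside the reactions. On Bis-Tris, MES running buffer resolves ubiquitin and short chains much better than MOPS. Otherwise, use whichever gel is convenient and carry on.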